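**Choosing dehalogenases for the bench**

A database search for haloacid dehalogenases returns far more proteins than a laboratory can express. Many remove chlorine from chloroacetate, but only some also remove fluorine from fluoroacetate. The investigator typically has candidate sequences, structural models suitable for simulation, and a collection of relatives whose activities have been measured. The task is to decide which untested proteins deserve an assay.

Rank candidates by their whole sequences, because residues outside the active site, notably at the C-terminus, contribute to specificity. Neither simulated halide-pocket compactness nor clade membership reliably identifies defluorinators. Align candidates with confirmed positives and negatives, retain the termini, and one-hot encode the variable positions. Train a random forest on the assayed proteins and evaluate it on sequence clusters excluded from training. If it predicts well, test a diverse set of high scorers. Validation of this approach remains limited, so include a few low scorers as a check.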